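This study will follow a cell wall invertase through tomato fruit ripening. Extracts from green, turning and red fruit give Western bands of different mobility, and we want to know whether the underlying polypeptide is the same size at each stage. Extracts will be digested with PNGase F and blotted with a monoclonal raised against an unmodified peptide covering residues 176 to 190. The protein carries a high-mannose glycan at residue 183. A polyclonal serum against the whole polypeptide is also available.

We will size the digested protein with the polyclonal serum and probe a duplicate blot with the monoclonal. Releasing the glycan turns asparagine 183 into aspartate, so the monoclonal may fail despite having been raised against a sugar-free peptide. A band detected only by the serum will be scored as lost recognition and will not count as degradation. Total-protein staining will check loading, and an EndoH lane, which preserves the asparagine, may retain monoclonal signal. Remaining size differences will be interpreted cautiously, because plant glycans with core alpha-1,3-fucose resist PNGase F.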